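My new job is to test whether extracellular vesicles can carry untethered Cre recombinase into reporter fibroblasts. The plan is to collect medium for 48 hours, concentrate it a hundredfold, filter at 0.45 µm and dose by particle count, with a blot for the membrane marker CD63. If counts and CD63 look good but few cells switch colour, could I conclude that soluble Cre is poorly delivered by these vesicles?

Both quality checks describe the carrier, while my conclusion concerns something unattached inside it. Separation steps tend to cost a preparation its least secure components first, and afterwards those look as though they were always absent. I'm reminded of the enzyme complex formate hydrogenlyase, which emerges from oxygen-free purification with excellent hydrogenase activity and almost none of one subunit. Hydrogen in the chamber possibly loosens that contact.

My chemistry is different, but CD63 could mislead me just as that activity does. If Cre leaks during processing, I'll underestimate delivery and abandon a usable carrier.

So I couldn't draw that conclusion yet. With baculovirus, filtering concentrated stock can severely depress delivery of free internal protein despite a nearly unchanged titre, probably because the envelope tears. That isn't established for vesicles, so I need to check. I'll filter the medium while dilute, concentrate aseptically and test for contamination. Then I'll refilter half and compare both halves at equal, non-saturating particle doses. If the last filter is responsible, that half should switch fewer cells, and I'll keep the step out of the protocol.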